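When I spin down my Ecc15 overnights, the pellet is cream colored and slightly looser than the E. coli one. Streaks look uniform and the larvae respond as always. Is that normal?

Yes, that sounds normal. Ecc15 usually gives a cream or off-white pellet, and different species pack differently because of their cell surfaces and the material they secrete. With uniform streaks and the usual larval response, you have no reason to suspect the culture.

The only practical catch is that a loose pellet is easier to lose when you remove the medium.

- Take off the supernatant as soon as the rotor stops, and pipette the last bit if the pellet starts sliding.
- If you are losing cells, spin five minutes longer or use a gentler brake. About 4,000 g for 10 to 15 minutes is usually enough.
- Set the final concentration by the OD of a diluted sample, since a softer pellet holds more liquid and can look like more cells than it is.

I would only go back to the frozen stock if you saw a change from its usual behavior, such as mixed colony types or weaker larval responses. Otherwise, carry on as you are.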